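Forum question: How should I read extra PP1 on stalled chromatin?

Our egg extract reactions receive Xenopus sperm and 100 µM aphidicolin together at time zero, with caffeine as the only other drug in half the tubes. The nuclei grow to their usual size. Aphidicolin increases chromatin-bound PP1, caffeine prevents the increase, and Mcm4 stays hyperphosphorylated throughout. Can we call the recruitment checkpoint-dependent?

Best answer: This pattern arises because stalled forks activate checkpoint kinases that recruit PP1, while surplus Cdc7 keeps Mcm4 phosphorylated. Time-zero dosing misleads with etoposide, which traps topoisomerase II on decondensing sperm, stunts nuclei and lowers Cdc7 independently of the checkpoint. That drug should wait about 30 minutes.

You used aphidicolin, which inhibits polymerases without trapping topoisomerase, and your nuclei grew normally. Keep your schedule and read the recruitment as checkpoint-dependent. Results elsewhere are mixed, so check that it repeats with a fresh batch of eggs.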